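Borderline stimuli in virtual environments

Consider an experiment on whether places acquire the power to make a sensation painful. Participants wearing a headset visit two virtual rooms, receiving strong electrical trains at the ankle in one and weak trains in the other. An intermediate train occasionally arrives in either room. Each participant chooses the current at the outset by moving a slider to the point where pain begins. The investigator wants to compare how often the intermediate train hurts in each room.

A slider finds a threshold quickly, but that threshold describes a person who controls and expects the stimulus. Delivered without warning among painful trains, the same stimulus is likely to hurt more. A shortened train at a below-threshold setting, which ought seldom to hurt, may do so around three times in four. Near threshold, a few rating points are enough to reverse many yes-or-no judgements.

The procedure therefore builds in a reduction and then checks it. Teach a scale on which −50 means no sensation, 0 the pain threshold and +50 the worst imaginable pain. In a neutral third room, have the participant adjust five pulses, each 0.5 ms long and 5 ms apart, to −5 or lower. Holding that current, assign one pulse to the weak train, seven to the strong train and at most three to the intermediate train.

The decisive step is a pilot in the actual rooms, with intermediate trains scattered unpredictably among the others. Compute the share rated above zero in each room and average the two. If this is well above 50%, try two pulses or a slider target of −10. Because neither adjustment is established, run another pilot and verify that the strong train remains painful, extending it if needed.

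Repeat calibration between blocks, keeping the intermediate train identical across rooms, and plot current, mean rating and share painful by block. Repetition cannot cure the bias, since it returns control to the participant each time. A climbing current is easily read as habituation, but if ratings climb too, overcorrection should be suspected.

Report conditioning as the within-person difference between rooms, because an excess over 50% may simply reflect calibration. Evidence for the correction is limited and the mechanism is unsettled. It must be estimated locally and may not transfer to patients, other pulse timings or automated staircases.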